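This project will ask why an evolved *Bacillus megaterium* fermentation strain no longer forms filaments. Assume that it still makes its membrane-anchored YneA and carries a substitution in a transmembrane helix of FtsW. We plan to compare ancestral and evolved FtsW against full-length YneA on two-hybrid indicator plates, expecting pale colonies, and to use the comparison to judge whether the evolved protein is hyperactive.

Equal colour will not decide this. In *B. subtilis*, it conceals weakened FtsW–YneA association, in my view because the signal is already so faint, and *B. megaterium* may be similar. We will first image tagged YneA with a division marker in both strains under matched fermentation conditions, blotting for intact, equally abundant fusion. If YneA's transmembrane segment is stable and localizes alone, we will repeat the two-hybrid with it, alongside full-length and negative controls. Lost recruitment with reduced segment binding will mean impaired recruitment, and only persistent recruitment will prompt hyperactivity tests.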